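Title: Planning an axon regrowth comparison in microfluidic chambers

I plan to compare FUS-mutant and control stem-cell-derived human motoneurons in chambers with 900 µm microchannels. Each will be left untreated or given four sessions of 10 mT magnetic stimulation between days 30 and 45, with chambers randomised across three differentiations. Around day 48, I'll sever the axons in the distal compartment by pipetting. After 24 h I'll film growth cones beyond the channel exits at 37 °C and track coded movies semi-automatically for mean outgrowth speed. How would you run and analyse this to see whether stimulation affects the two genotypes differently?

Chamber axotomy was developed largely with primary rodent neurons. It relies on axons crossing the channels, somata staying attached while the distal side is flushed, and cut axons forming new growth cones promptly. Human motoneurons generally meet these requirements. They can readily cross 900 µm by day 48, and the channels' high fluid resistance shelters their somata. Since the cut is near the exits, regrowing axons need not cross the whole channel again, so 24 hours is reasonable.

Older human cultures do form bundles that can resist cutting or peel away. Spared axons would mislead you if they supplied an appreciable share of the tracked tips, especially in one genotype, but images taken immediately before and after pipetting will reveal this. Repeat the flush until the exits are clear, and exclude chambers with pulled-out bundles or detached somata by a preset rule.

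Speed also describes only the axons that reappear. If many mutant axons failed to regrow, those remaining could look deceptively healthy. That need not undermine your speed comparison, and you can check it by counting the fraction of previously occupied channels with regrowth.

I would run it as planned, giving untreated chambers matched sham handling and temperature. Film at a fixed interval, for example every five minutes for two hours, with pH controlled and the groups interleaved. Track isolated growth cones using one rule for pauses and retractions, and average their speeds per chamber. Fit genotype, stimulation and their interaction, blocking by differentiation and accounting for cell line if you have several. The interaction answers your question, so report the stimulation effect in mutants minus that in controls, with its confidence interval and each differentiation shown. Use log chamber means if you want proportional effects, since baseline speeds may differ. With only one line per genotype, the conclusion applies to those lines.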